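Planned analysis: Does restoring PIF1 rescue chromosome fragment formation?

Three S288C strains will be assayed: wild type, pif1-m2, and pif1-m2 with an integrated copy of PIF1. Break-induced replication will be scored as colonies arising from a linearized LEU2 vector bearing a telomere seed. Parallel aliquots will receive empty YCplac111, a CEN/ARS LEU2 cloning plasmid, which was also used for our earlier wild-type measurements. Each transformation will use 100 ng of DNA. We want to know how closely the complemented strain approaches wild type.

Divide each strain's linear-vector count by the YCplac111 count from the same competent preparation, after correcting both for the fraction plated. This ordinary normalization accounts for differences in how readily the cultures take up DNA.

The denominator becomes a concern in pif1-m2 when the control circle itself contains a telomere seed, because such a plasmid can yield few or no colonies even from competent cells. In this design, the seed is present only on the linear vector. Empty YCplac111 has no telomeric sequence and shares the selectable marker, so the control stays as it is.

Perform at least three independent experiments with all three strains, using dilutions that give countable plates. Review the raw counts as a routine check on competence and selection. Express each efficiency relative to wild type from the same experiment, and report individual values with their mean. Rescue is supported if the complemented strain consistently rises above pif1-m2 toward wild type. The earlier wild-type measurements share this denominator and can serve as a consistency check, provided the protocol is otherwise unchanged.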